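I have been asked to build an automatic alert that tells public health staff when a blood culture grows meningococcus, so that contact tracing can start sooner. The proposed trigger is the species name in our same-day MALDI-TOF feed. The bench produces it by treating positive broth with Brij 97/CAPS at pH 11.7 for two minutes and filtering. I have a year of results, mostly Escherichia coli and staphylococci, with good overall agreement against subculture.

My alert can only fire if meningococci stay on that filter. Neisseria meningitidis often fails with this preparation, reportedly because the buffer lyses it and the contents wash away. I could miss half the cases or more while overall agreement stayed high. Even thick-walled Cutibacterium acnes can fail entirely, so I cannot infer tolerance from wall type.

I will therefore have Gram-negative diplococci on the smear prompt an urgent call, and let colony identification trigger the alert too. A blank direct result must never cancel it.

The evidence is sparse and other laboratories disagree, so I need a local check, run by trained staff under meningococcal containment.

First, we confirm that colonies of each alert species identify, to clear the database. We then seed blood-containing bottles, with E. coli as the positive control.

Next, we combine 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, pipette twenty times and wait two minutes at room temperature. After filtration and three washes, duplicate spots each get 0.5 µL of formic acid and, once dry, 1 µL of matrix.

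Scattered failures will send me looking for sparse spots, or for haemoglobin near 15, 7.5 and 3.7 kDa from inadequate washing. Repeated failures call for equal portions of blood-free suspension, one in buffer and one in saline. We filter both, compare spectra and divide cells retained after buffer by cells retained after saline. The counts must be microscopic, because plating misses dead, intact cells that still give spectra.

If only the buffer portion fails, we need a different, validated chemistry. Neither longer exposure nor stronger extraction will restore lost cells.

My sign-off will give agreement with subculture species by species. The plates stay regardless, as a mixed bottle usually returns only one name.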